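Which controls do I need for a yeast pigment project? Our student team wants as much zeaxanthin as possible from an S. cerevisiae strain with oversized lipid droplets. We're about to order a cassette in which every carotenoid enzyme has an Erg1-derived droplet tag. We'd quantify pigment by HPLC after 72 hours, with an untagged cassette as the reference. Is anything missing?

Add a strain with only one enzyme anchored, and make that the one to beat. Pick the enzyme with the most hydrophobic substrate, usually the last. For you, the hydroxylase acting on beta-carotene is the sensible first bet. Try the others singly too, because a tag can help or harm.

Your untagged reference only shows whether the whole cassette is an improvement. It can't reveal that extra tags have eaten into the benefit of the first. In large-droplet yeast making prodeoxyviolacein, that loss can exceed half the best single fusion's yield, even though the combination still looks good against the parent. The fusions are probably competing for room. Not every lab sees a penalty, and some pathways do equally well or a little better with several anchors, so find out for zeaxanthin.

Check by microscopy that the fusions reach droplets. Then run untagged, best single and fully tagged strains together, three cultures apiece, using the same promoters and number of gene copies. Order the hydroxylase-only design first, and accept more tags only when they give more pigment than your best single.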